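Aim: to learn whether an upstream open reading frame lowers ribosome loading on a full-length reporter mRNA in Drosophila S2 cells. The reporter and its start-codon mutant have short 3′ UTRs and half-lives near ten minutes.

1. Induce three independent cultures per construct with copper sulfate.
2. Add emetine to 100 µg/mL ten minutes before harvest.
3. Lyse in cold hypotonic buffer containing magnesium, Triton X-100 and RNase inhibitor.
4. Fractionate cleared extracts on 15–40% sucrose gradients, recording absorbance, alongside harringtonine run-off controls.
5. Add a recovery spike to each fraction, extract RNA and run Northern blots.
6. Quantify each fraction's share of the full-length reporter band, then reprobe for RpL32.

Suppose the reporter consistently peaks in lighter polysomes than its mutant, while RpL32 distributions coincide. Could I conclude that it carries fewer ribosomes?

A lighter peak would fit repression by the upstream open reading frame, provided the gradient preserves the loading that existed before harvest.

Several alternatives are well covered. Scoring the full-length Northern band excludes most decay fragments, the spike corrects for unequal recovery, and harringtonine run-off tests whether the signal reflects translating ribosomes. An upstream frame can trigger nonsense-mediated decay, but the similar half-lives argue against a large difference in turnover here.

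Could transcription during the ten minutes in emetine produce the shift? Messages made after the arrest cannot build normal polysomes, so they add signal near the monosome region. That could mislead if one construct were replaced much faster, but both half-lives are near ten minutes. Both should gain a similar light background, while older messages keep their frozen ribosomes and supply the polysome peaks being compared. Coinciding RpL32 profiles also argue against differences in gradients or general translation.

Go ahead as planned. A consistent shift across the three cultures per construct supports concluding that the full-length reporter carries fewer ribosomes than its mutant. It won't give exact ribosome numbers in untreated cells or show whether decay occurs on ribosomes, but your conclusion needs neither.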